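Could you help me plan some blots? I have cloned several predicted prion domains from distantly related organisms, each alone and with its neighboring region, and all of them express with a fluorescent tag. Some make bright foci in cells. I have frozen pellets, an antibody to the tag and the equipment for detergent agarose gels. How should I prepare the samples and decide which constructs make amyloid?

Amyloids differ in how they respond to hot SDS. Familiar ones dissolve, but others partly survive, and some migrate into agarose only after boiling, perhaps because heat fragments oversized assemblies. Looking only for a smear that vanishes with heat could therefore cost you your most stable candidates.

Spin the lysates lightly, at 1,600 g for 10 minutes, and add loading buffer to a final 1% SDS and 50 mM DTT. Boil half of each for 7 minutes while the rest sits on the bench. Load the halves together on neighboring lanes of 1.8% agarose with 0.1% SDS, and blot everything, wells included. Add a soluble protein and a familiar prion, and make sure boiling dissolves the latter.

**Take a smear in either half as evidence of amyloid, even when only the boiled half has one.** Monomer alone in both means you detected none under these conditions.

The evidence for this behavior is narrow, and construct length can change it, so test your short and long versions separately. Follow up hits with thioflavin T staining.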